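An unmoved chromatography peak after galactosidase treatment is easily read as a sugar chain without terminal galactose. Yet some zebrafish egg chains end in one galactose joined to another, which the bovine testis enzyme leaves intact despite its advertised linkage. A reagent's label can promise more forms than it recognises.

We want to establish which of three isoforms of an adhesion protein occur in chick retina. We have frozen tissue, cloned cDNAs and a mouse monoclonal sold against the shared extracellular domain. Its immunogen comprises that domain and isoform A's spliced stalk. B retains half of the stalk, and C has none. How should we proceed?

Absence would again be inferred from a selective reagent's silence, although a variant lacking the recognised feature is silent too.

- The enzyme corresponds to the antibody.
- The advertised linkage corresponds to the catalogue domain.
- The resistant chain may correspond to B or C, which we could wrongly declare absent.

The sugar's cap obstructs the enzyme, whereas an isoform may lack the binding site altogether, so sequence comparison helps here. Drosophila antibody 14A3D2, nominally anti-hemopexin, misses one Mmp1 isoform, probably because it binds adjacent spliced sequence.

Align each translated cDNA against the entire immunogen. Expect A to react, and treat B and C as undecided. Express tagged versions separately, include empty vector, and probe with the monoclonal and rabbit anti-tag in two colours. If any gives a tag-only band, survey the retina with a common-domain antibody that detects all three.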